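Rapid Nanopore preparation is meant to ready DNA for sequencing. I read that adding extra extract can make the library worse, since one elution buffer reportedly inhibits the reaction, possibly through its azide preservative.

Enzymatic detection of a diatom sugar polymer can likewise fail in concentrated medium, perhaps because other sulfated polymers block the enzymes. Anion exchange restores detection. Both reactions seem to suffer from what comes in with the target.

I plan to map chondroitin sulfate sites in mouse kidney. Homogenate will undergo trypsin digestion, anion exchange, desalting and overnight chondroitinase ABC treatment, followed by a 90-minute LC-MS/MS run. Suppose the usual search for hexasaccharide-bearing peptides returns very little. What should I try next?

My enzyme also receives a mixture, so loading more could just supply more inhibitor. Tissue nucleic acids are my counterpart to the buffer and stray polymers, and could hide real sites by leaving chains too long. Unlike the diatom workers, I can't rely on anion exchange, which concentrates my suspects.

Nucleic acids from culture medium can inhibit chondroitinase until octasaccharides predominate, even overnight. To see whether kidney behaves similarly, I'd first search again, allowing one to four extra disaccharides of 379.1115 Da. Then I'd treat a fresh aliquot with benzonase and magnesium for two hours at 37 °C, heat-inactivate, ultrafilter and add the lyase. If hexasaccharides gain over an untreated aliquot, the nuclease stays.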